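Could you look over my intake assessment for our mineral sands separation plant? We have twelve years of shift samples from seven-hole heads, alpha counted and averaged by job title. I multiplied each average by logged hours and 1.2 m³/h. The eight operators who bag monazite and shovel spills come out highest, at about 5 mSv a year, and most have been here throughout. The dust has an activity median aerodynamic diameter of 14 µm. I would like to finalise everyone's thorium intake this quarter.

Each figure combines what a sampler caught, a group average and an assumed breathing rate, so an individual's intake could be severalfold higher. Check those eight against their urine.

1. Collect repeated 24-hour samples for ICP-MS, having confirmed that the expected thorium exceeds detection limits and dietary background in unexposed controls.
2. Use current ICRP models to predict excretion for 1 Bq/day over each operator's service, assuming Type S absorption, nose breathing and 14 µm. Expect roughly 0.2 mBq/day.
3. Divide background-corrected excretion by that prediction to obtain Bq/day. Add lung counting if feasible, because urine estimates depend heavily on dissolution rate.

Repair the air estimates too. Your heads may miss half this coarse dust or more, so use a validated sampler. Weigh filters and correct for alpha self-absorption. Use 1.7 m³/h for shovelling, and sample each operator repeatedly, since colleagues can differ twofold.

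Compare both estimates over the same years. If they persistently disagree, investigate sampling, grouping and respirator use, then reassess that person. Whether better sampling alone closes such gaps is untested, so keep the urine check.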